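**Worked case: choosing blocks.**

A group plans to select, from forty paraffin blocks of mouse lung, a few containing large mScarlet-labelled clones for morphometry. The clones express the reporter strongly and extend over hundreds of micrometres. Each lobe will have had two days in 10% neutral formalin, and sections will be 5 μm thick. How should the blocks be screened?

One might fear that thin sections will miss the clones, but targets this large will be caught by sampling every hundred micrometres.

More consequential is that an abundant label is being sought after damaging treatment. Such labels are often given up too early, since a measurement can succeed on remnants. RNA from spiders shelved for years in strong ethanol can still be assembled into genes, probably because dehydration preserves enough overlapping pieces.

The useful remnant here is mScarlet that still emits light. Overlooking it would turn about an hour's slide preparation into two days of immunostaining.

Strongly expressed mScarlet can be seen directly in lung after formalin and paraffin, so begin there. Melt the wax at about 60°C, give two 3-minute xylene changes, rehydrate, and mount in aqueous antifade with DAPI. Omit heat retrieval, and image by widefield against a reporter-negative section. Because success differs among laboratories, first compare a known positive with its immunostained neighbour. If they agree, select the blocks with obvious clones, and stain an adjacent section before calling any block negative.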